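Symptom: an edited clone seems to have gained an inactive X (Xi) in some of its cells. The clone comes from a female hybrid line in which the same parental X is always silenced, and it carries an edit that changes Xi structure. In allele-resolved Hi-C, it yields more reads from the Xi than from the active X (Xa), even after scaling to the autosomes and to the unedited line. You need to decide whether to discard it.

Those read totals include pairs with both ends on one chromosome (cis pairs), and the Xi has been restructured. Cis pairs can inflate apparent Xi abundance, possibly because folding affects contact recovery. Autosomal scaling misses an X-specific effect, and the unedited line cannot cancel a bias that is larger in the clone.

Recount using only interchromosomal (trans) pairs. Deduplicate, require mapping quality of at least 30 at both ends, and drop pairs joining the two X homologs. Assign each end by its own variants. Divide the Xi/Xa count ratio by the ratio of summed autosomal counts from the corresponding parents, omitting autosomes with clearly outlying ratios.

If the result lies as close to 1 as similarly normalized autosomes do, the excess was probably a contact artifact. If it stays high, suspect a gain, which approaches 2 when every cell has an extra Xi.

Sensitivity to small subpopulations is untested, so check genomic DNA allele ratios or X-paint FISH before deciding the clone's fate.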